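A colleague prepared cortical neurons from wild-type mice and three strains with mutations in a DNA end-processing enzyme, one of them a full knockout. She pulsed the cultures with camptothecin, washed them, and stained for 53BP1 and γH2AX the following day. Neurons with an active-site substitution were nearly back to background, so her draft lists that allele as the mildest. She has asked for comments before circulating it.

Counting leftover foci is the customary way to compare repair, but it assumes that every strain flags its breaks equally well. Both markers belong to one signaling pathway and can disappear together from broken DNA in a particular mutant. Her mildest allele could therefore be her most severe.

Before circulating the draft, she should run neutral comets on all four genotypes, above all the active-site mutant. She needs untreated, washout and 24-hour samples from at least three independent preparations, with vehicle controls and parallel staining at the same unsaturating dose. Dying neurons also fragment their DNA, so apoptotic-looking comets belong in a separate count.

The ranking should follow treated minus vehicle mean tail moment at 24 hours. Dividing by the corresponding washout value gives the fraction remaining. The knockout comparison matters because an inactive enzyme may obstruct backup repair.

Support for this kind of reversal comes from one cell background, and the paired assays will show whether it applies to her neurons. Until then, the draft can claim only foci clearance.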